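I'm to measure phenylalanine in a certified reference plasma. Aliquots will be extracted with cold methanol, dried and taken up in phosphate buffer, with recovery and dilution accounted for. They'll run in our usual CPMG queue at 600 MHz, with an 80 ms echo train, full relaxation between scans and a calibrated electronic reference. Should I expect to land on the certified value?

I'll be taking an absolute concentration from a sequence that discards fast-decaying signal. That can mislead when a small molecule spends part of its time on a large one, because it then relaxes faster, giving a wider line and a smaller area. In whole plasma, phenylalanine can come out a third low, and I'd have to scale it up according to its excess linewidth.

But that requires protein in the NMR tube. Here methanol precipitates the protein and releases the loosely held metabolites, and the pellet stays behind. The phenylalanine will tumble freely, losing only the little that any small molecule loses in 80 ms.

So I expect to come close to the certificate, within ordinary analytical error. I'll integrate the aromatic signals, convert against the reference, apply the recovery and dilution factors, and report that number.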